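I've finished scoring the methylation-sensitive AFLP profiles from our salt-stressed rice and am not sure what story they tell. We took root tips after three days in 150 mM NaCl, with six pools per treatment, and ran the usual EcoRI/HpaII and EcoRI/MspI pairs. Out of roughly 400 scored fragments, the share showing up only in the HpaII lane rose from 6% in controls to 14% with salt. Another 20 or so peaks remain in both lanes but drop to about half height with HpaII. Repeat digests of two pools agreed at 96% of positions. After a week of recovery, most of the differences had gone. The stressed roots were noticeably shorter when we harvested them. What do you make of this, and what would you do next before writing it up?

Salt seems to cause a largely reversible shift in your profiles, but I wouldn't yet call it stress-directed methylation. Stunted tips contain different proportions of dividing and mature cells, which could produce both the shift and the recovery.

HpaII-only bands are conventionally scored as hemimethylation of the outer cytosine, but also arise when MspI cuts a CG-methylated site inside the fragment. The half-height peaks suggest CG methylation in some copies, although AFLP heights are only semiquantitative.

Before writing, I would do the following:

- Rescore blind, drop unreliable loci and test with pools as replicates, since your eight-point shift is only twice the repeat disagreement.
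- Repurify and redigest a few pools per treatment, checking completion with unmethylated spike DNA in parallel aliquots. Poor MspI cutting could reproducibly mimic your result.
- Compare meristem length and EdU labelling, then sample matched zones. Iso-osmotic mannitol, roughly 280 mM, would test salt specificity.
- Sequence eight to ten changing fragments and run bisulfite amplicons on control, stressed and recovered samples. Use hairpin bisulfite sequencing if you want to claim hemimethylation.

If the differences hold in matched zones, you have a good case for reversible, locus-specific methylation changes. Without that validation, report them as salt-associated changes in methylation-sensitive profiles accompanying growth inhibition.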